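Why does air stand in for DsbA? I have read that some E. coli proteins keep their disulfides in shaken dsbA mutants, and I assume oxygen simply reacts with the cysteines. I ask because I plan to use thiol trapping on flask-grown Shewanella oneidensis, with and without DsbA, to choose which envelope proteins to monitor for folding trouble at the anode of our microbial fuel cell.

Much of the oxidation those E. coli proteins retain depends on oxygen during growth. Your direct reaction is a good guess, though a backup system needing aerobic metabolism would look the same. Limiting oxygen exposes their DsbA dependence in both cases.

Whether Shewanella follows suit needs a pilot. Grow both strains in duplicate, in flasks and completely full 15 mL screw-cap tubes, with fumarate throughout to support growth. Harvest into ice-cold trichloroacetic acid (10% w/v final) and compare a few candidates' alkylation shifts within each condition. If tubes separate the strains further and wild type remains oxidized, choose your monitoring list from tube cultures.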